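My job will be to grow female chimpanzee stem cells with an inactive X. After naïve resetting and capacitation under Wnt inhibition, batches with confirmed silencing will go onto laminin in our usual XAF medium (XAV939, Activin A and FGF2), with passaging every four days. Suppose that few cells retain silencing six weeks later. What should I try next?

Most people would suspect incomplete capacitation, but silencing will have been confirmed before expansion.

That leaves upkeep, for which we borrow an ingredient from induction. What helps cells enter a state needn't keep them there, so a good starting population can drift under apparently protective conditions.

In reset human cells, continuing Wnt inhibition with XAF doesn't preserve the inactive X. XIST vanishes by about fifty days, whereas it lasts in E8. Nobody knows why, and this rests on one line, so for chimpanzee it's only a suspicion. If it holds, repeating the reset would just feed another good batch into the same decline.

I'll try E8 next, splitting one freshly capacitated batch between it and XAF and banking the remainder. At baseline, three weeks and six weeks, I'll count nuclei lacking both an XIST cloud and an H3K27me3 domain. Biallelic XACT alone won't count, since newly inactivated human chromosomes can retain it. If the eroded fraction stays lower in E8, I'll switch and harvest early.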